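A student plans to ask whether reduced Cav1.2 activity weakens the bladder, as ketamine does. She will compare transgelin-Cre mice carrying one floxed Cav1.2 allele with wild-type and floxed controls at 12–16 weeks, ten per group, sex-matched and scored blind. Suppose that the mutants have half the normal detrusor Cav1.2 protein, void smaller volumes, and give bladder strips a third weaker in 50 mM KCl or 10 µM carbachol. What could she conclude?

Transgelin-Cre acts before birth, so these bladders have developed with one Cav1.2 copy, and the adult phenotype could in principle reflect adaptation to that loss. However, compensation, such as increased expression from the remaining allele or greater calcium sensitivity, would usually restore force and hide a deficit. To mislead her, a developmental change would have to cause the weakness while the missing channels contributed little.

That fits these results poorly. The protein is still halved in the adult tissue being tested. KCl contracts the detrusor by depolarizing it and opening L-type channels, and the carbachol response in mouse bladder also depends heavily on calcium entry through them. Losing a third of the force with half the channel protein is therefore a reasonable direct effect. The similar deficit with KCl, which bypasses muscarinic receptors, also argues against a defect confined to those receptors.

She can conclude that reducing smooth muscle Cav1.2 is sufficient to weaken detrusor contraction and alter voiding, and that one gene copy is not enough for normal bladder function. Reduced calcium entry is the most straightforward explanation. The strips provide the direct evidence of weakness, while the smaller voids show that function also changes in the living animal. This resemblance to ketamine's effects supports Cav1.2 inhibition as a plausible route to ketamine bladder dysfunction, although the experiment does not test the drug's action itself.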